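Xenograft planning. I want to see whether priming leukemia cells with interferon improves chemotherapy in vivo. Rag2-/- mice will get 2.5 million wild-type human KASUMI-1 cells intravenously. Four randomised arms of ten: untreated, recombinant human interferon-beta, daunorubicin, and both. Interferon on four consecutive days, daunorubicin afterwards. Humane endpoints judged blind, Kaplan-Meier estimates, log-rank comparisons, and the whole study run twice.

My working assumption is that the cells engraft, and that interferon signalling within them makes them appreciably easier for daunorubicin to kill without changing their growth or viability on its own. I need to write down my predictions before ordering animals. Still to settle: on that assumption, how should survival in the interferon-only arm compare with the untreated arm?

The obvious prediction is equal survival, since interferon only sensitises the cells and this arm receives no daunorubicin.

Could it act through the host instead? Rag2-/- mice retain NK cells and macrophages, which type I interferon can activate. However, human interferon-beta acts only weakly on mouse receptors, and four days of dosing would have to clear a substantial share of the graft to shift survival over many weeks. That is unlikely.

The prediction stands: interferon-only and untreated mice should have overlapping Kaplan-Meier curves and similar median survival in both runs, with no reproducible log-rank difference. The priming benefit should appear as longer survival with the combination than with daunorubicin alone.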